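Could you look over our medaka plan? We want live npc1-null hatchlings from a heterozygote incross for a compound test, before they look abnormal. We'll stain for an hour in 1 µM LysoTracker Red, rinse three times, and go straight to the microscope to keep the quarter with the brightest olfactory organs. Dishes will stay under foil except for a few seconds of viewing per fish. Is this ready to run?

Photobleaching is the usual concern, but foil and such brief viewing should take care of it.

I'm less comfortable with choosing animals the moment they have been loaded with a label. When normal and abnormal tissues both fill readily, they can look alike even though one empties far more slowly. Ranking them at that point may mostly capture chance differences in loading.

Your normal hatchlings will take up dye too, and they outnumber the mutants three to one. The brightest quarter could therefore include many siblings, whose later good health you would credit to a compound. Keeping a fixed quarter would also hide the problem, since the count would always look right.

In zebrafish at 3 days post-fertilization, npc1 nulls are recognised by how long they keep this dye. Freshly stained mutants are only slightly brighter, but after two hours in clean water their olfactory placodes still shine while their siblings' have faded, probably because the mutants' lysosomal compartment is enlarged. I suspect medaka will be similar, but you need a pilot.

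After rinsing, hold the fish in dye-free water in the dark, alongside stained wild types. Score individuals at one, two and three hours, then genotype both bright and dim ones. If an interval gives nearly pure mutants without missing many, adopt it, and keep only the fish that are still bright then.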